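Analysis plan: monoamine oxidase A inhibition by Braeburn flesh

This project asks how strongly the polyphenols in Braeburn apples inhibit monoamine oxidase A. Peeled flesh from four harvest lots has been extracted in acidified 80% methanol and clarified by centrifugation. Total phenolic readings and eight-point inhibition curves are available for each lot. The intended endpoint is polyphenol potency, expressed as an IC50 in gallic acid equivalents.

Crude curves will be reported only as whole-extract activity, because clarified apple extracts can retain thaumatin-like protein, and that fraction itself inhibits the enzyme. We will examine extract equivalent to 20–35 mg of flesh by reducing 15% SDS-PAGE, looking for a Coomassie band near 33 kDa. Protein will be separated by non-denaturing gel filtration, with collection continuing beyond one column volume to recover retained polyphenols. Crude extract, protein and polyphenol pools will be assayed against matched blanks. The endpoint will come from pools lacking the band, using their remeasured phenolic content.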